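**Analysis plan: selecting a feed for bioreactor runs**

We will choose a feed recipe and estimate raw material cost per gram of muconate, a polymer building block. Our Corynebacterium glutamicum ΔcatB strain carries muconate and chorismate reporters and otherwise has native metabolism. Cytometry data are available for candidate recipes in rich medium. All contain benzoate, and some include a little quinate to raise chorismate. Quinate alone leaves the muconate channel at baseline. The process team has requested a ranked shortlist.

Some recipes supply quinate alongside benzoate to cells that still have QsuB. This enzyme sends quinate carbon into the protocatechuate branch of the β-ketoadipate pathway, whose catechol branch handles benzoate. Although quinate cannot become muconate here, we should expect it to brighten the benzoate response, even at around 0.1 mM. Ranking by fluorescence could therefore favour recipes that yield no extra product.

1. We will titrate both precursors in the dual-reporter strain, record growth and select unsaturated doses. Benzoate above roughly 1 mM can depress both signal and density.
2. The decisive measurement will cover both channels under four conditions, each in biological replicate: no precursor, benzoate (A), quinate (B), and both. The existing quinate-only control cannot reveal amplification, because it contains no benzoate response to amplify.
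3. From mean per-cell muconate fluorescence, we will obtain E = (F_AB − F_B)/(F_A − F_none). If E differs from 1 beyond replicate variation, we will treat the feeds as interacting and step quinate down to find where the effect fades.
4. We will repeat the design with only the muconate sensor, expecting the enhancement to remain.
5. We will repeat it in a ΔqsuB derivative, expecting E to return to about 1.
6. We will recalibrate both sensors in that derivative. Its chorismate response to quinate is likely to rise, probably because more carbon stays in the shikimate pathway.
7. We will quantify muconate by HPLC for the candidate recipes in the strain intended for the reactor. The shortlist will rank them by feed cost per litre divided by measured grams of muconate per litre.

Our expectations rest on fluorescence in rich medium only, and the cause could be either regulatory crosstalk or a metabolic benefit. We will therefore never use E as a yield multiplier, and will rerun the four conditions if the reactor medium differs.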